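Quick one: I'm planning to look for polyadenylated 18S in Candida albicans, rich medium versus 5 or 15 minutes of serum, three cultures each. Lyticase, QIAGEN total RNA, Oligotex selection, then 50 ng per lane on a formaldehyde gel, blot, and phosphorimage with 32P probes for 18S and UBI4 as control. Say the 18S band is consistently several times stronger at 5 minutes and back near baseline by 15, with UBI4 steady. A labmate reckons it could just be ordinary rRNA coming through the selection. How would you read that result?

Ordinary rRNA is abundant enough that some will survive Oligotex selection, through sticking to the beads or pairing with retained RNA, and it could supply much of the baseline band. To explain the peak, however, carryover would have to rise severalfold in every 5-minute culture and subside by 15. The resin, buffers and washes are the same throughout, and serum is present at both times. Total 18S can hardly multiply in five minutes, while steady UBI4 argues against differences in loading, transfer or general degradation. Provided the time points are processed together, constant carryover would actually understate the increase.

Lyticase also deserves a look, because digestion leaves cells alive and able to alter their RNA. That could blur the timing, but an identical digestion is unlikely to create a peak in only one group. Formaldehyde, membrane and probe all act after selection and treat the lanes alike.

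The likeliest reading is therefore a real, transient increase in polyadenylated 18S after serum exposure, with carryover contributing background. The blot does not establish what fraction is tailed, or whether tailing accelerates or removal slows. Adapter ligation to the 3′ ends followed by sequencing would confirm the tails directly.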